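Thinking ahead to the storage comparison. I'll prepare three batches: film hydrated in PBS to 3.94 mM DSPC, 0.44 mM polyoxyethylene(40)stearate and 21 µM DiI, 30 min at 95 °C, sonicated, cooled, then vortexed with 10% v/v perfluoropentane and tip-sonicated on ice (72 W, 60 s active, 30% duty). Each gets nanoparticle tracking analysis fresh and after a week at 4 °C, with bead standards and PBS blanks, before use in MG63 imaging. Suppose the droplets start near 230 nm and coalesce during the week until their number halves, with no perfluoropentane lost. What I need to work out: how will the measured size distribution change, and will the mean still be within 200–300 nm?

Coalescence conserves volume, so diameter grows only as the cube root of the change in droplet volume. Halving the number with no perfluoropentane lost doubles the mean volume, giving a diameter factor of 1.26 and taking 230 nm to about 290 nm.

Could DiI alter the shell enough to make these sizes unrepresentative? It is 21 µM in about 4.4 mM of shell material, or roughly one molecule in 200. That is an ordinary trace label, with C18 chains that sit readily among those of DSPC, and the PEG stearate is twenty times more abundant. Any effect on packing should be slight, and the starting size already includes it, so the calculation stands.

Fusion will be uneven. Some droplets will remain near 230 nm, pairs will give 290 nm, triplets about 330 nm and quadruplets about 365 nm. Given the starting spread, tracking analysis should show a broader distribution with a longer upper tail, at half the particle concentration. D90 should rise more than the mode.

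Strictly, the factor of 1.26 applies to the diameter of a droplet of mean volume. Broadening leaves the number-weighted mean a little lower, roughly 280 nm for random fusion.

I therefore expect a mean of roughly 280–290 nm, still within 200–300 nm, although a sizeable minority of droplets will exceed 300 nm. For each batch I'll record mean, mode, D90 and concentration at both time points.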